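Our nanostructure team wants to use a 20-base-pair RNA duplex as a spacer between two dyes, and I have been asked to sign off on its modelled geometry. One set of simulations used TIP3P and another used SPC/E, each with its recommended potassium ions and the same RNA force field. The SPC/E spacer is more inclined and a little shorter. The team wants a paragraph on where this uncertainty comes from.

These inclinations arise from a charged helix responding to both water and the cations around it. Selecting a water model also selected a potassium model. The one made for SPC/E binds more in the major groove and at phosphates, which could shorten the spacer by screening backbone repulsion. Matching concentrations would not match that binding, and comparing hydration maps would leave the two causes tangled. I need to vary them separately.

1. I will call SPC/E and its ions A, and TIP3P and its ions B, and prepare all four combinations. The crossed ones are the essential controls, although I will not use them for design dimensions.
2. I will match box size and ion numbers, since dilution changes contact counts and excess salt can shift inclination by around a degree.
3. I will start with a microsecond per run and use replicates to judge the noise. I will average inclination over the inner sixteen pairs and set aside end-to-end length, which fraying corrupts.
4. With I(w,p) denoting inclination in water w with ions p, I will calculate the ion effect as [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Subtracting this from I(A,A) − I(B,B) gives the water effect. If the swap acts differently in the two waters beyond noise, I will report an interaction.
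5. I will histogram each cation's distance to its nearest RNA atom and count ions inside the minima, near 3.5 and 6.3 Å. To credit the ions, I need both binding and inclination to follow the ion set.

For now, my paragraph will name ion parameters as the likely main source, with some contribution from water. The supporting evidence is narrow, so our spacer needs its own check. This will not tell me which geometry is truer, and the RNA force field probably matters more than either choice. I also cannot carry the conclusion over to the folded assembly or to magnesium buffer.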